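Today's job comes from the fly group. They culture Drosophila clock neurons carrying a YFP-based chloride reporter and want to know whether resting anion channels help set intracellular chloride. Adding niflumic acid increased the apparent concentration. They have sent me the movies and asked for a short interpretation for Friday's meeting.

I could blame acidification, since protons dim YFP too. But shutting one chloride route might depolarize these cells enough to pull chloride in elsewhere, and the movies cannot separate those explanations.

I need the same dose in gluconate-substituted saline, with chloride near the intracellular level, starting around 8 mM. I'll monitor pH alongside, then measure the drug's voltage effect in current clamp. Depolarization plus loss of the increase would favor true entry. An unchanged increase would implicate pH or optics. The supporting evidence is thin and mammalian, so flies need their own check.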